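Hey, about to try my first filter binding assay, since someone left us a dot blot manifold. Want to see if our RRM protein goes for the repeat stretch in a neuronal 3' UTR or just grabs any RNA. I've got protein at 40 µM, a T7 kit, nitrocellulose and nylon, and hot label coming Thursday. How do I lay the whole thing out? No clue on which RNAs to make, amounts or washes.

Titrate protein against trace labeled RNA, comparing three transcripts of equal length, around 60 to 100 nt: the repeat with its flanks, the same with the repeat mutated, and an unrelated stretch. Make the templates and cold RNAs now. On Thursday, body label if you have alpha-labeled NTP, or dephosphorylate and kinase if it's gamma ATP, then gel purify.

Try 20 mM HEPES pH 7.5, 100 mM KCl, 1 mM MgCl2, 1 mM DTT and 50 µg/mL RNase-free BSA. Heat and snap cool the RNA, then set up 50 µL reactions with about 0.1 nM or less (a few thousand cpm). Give each RNA duplicate rows, with a zero and eleven threefold dilutions from 4 µM. Incubate for 30 to 60 minutes at room temperature.

Presoak both membranes in buffer without BSA. Stack nitrocellulose on top to catch complexes, with nylon (positively charged) beneath for free RNA. Under gentle vacuum, prewash, load, and immediately wash once with 100 µL cold buffer, since extra washing strips weak complexes. Mark a corner, dry and phosphorimage.

Fit nitrocellulose signal over total against protein concentration. A tenfold lower Kd for the repeat is convincing, especially if cold repeat competes better than cold mutant. Use graded doses of each, since a large excess of either can wipe out binding even when the protein is selective. If everything binds, add tRNA or more salt. If nothing does, try a gel shift, since small RRMs can be retained poorly.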